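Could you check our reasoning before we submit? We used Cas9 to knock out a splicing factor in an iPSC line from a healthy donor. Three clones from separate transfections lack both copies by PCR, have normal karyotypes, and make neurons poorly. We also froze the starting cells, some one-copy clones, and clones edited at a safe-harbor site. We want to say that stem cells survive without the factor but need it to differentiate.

Submitting now could label an essential gene dispensable and blame it for a defect caused by other variants. Your donor is heterozygous, and editing can leave a chromosome arm homozygous without changing the PCR result or karyotype. If only cells with this loss of heterozygosity (LOH) survive the knockout, all three clones will have it.

Run the starting cells, all knockouts, and both sets of control clones on a genome-wide SNP array. Keep markers heterozygous in the starting cells and plot B-allele frequency by position. Stretches that move from 0.5 to 0 or 1 are LOH, and a log R ratio near zero means they are copy-neutral. Sequence the target's flanks too, since arrays miss short tracts.

Similar LOH rates in controls point to the procedure. LOH only in knockouts, especially with one shared haplotype, suggests selection, though three clones can match by chance.

Clean genomes support dispensability in your culture conditions. If every knockout has extensive LOH, hold both claims. Test survival by inducible depletion in verified heterozygous cells, and test differentiation against each clone's own add-back.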